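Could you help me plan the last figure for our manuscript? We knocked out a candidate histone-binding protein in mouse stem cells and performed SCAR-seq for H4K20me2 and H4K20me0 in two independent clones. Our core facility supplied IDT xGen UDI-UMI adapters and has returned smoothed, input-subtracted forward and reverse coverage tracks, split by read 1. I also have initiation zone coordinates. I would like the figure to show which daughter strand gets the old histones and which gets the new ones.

The natural first move is to calculate (F − R)/(F + R) from the forward and reverse tracks, and to trust it if the clones agree and the two marks oppose each other. Both checks would pass even with leading and lagging exchanged. That is the risk here, because your adapters are reported to make read 1 complementary to the nascent strand.

I suggest this plan.

1. Ask the facility whether the tracks retain the original alignment orientation or have already been swapped.
2. If they are unswapped, calculate **(R − F)/(R + F)** for both marks and average around the zones.
3. Assign a mark to the leading strand if its corrected profile is negative on the left and positive on the right, and to the lagging strand if it is the reverse.
4. Add a panel of H4K20me2 from POLE4 knockout cells, using the same adapters and processing. Expect a moderate lagging-strand bias.

The adapter effect is thinly documented, resting on manufacturer information in a methods note, so let that panel settle the orientation before you submit.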